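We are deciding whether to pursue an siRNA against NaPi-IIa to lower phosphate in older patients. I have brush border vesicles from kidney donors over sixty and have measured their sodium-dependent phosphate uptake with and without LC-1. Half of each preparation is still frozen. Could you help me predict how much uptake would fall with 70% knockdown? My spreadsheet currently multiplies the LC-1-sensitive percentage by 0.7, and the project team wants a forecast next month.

The percentage you are multiplying needs replacing first. LC-1 was published as a NaPi-IIa inhibitor, but it also blocks NaPi-IIb and NaPi-IIc, which your siRNA would spare. They carry roughly 20–40% of human vesicle uptake, while NaPi-IIa carries about 40% in older adults. Your forecast could therefore be as much as double what it should be.

Here is how I would use the frozen material.

1. Get BAY-767, which is selective for NaPi-IIa. Titrate it and LC-1 in your vesicles between 1 nM and 100 µM, their solubility ceiling, and look for plateaus.
2. Give every donor three parallel treatments: vehicle, BAY-767 and LC-1. Use triplicates in both NaCl and KCl, with 1% DMSO everywhere.
3. Measure within the linear phase, using ten seconds at 25°C and pH 7.4.
4. Take NaCl minus KCl for each treatment, giving V, S and P respectively.
5. Confirm that V ≥ S ≥ P within error. Both compounds should spare sodium-independent phosphate uptake and sodium-dependent leucine uptake.
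6. Calculate 100 × (V − S)/V for NaPi-IIa, 100 × (S − P)/V for NaPi-IIb/c together, and 100 × P/V for unidentified non-SLC34 transport. Work donor by donor, without pooling sexes or age groups.
7. Multiply only the NaPi-IIa share by 0.7. For illustration, a 40% share predicts a 28% fall.

Incomplete block by BAY-767 would make that forecast too low, while cross-inhibition would make it too high. Its selectivity rests on expression systems, including an engineered NaPi-IIc. Incomplete block by LC-1 would inflate the non-SLC34 share.

Use your own values, because the typical human shares rest on few kidneys, all unsuitable for transplant. Tell the team that the forecast assumes a 70% loss of functional protein without compensation, and that it describes vesicle uptake rather than reabsorption in patients.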